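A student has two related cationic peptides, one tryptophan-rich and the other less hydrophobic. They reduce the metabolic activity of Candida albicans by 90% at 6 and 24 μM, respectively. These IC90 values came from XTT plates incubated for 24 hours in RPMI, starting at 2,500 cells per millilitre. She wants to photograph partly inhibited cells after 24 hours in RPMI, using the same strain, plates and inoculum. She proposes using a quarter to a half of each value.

Question 1. What is the usual approach, and when does it fail?

The usual approach is to take a fraction of the potency value on file, perhaps after one shared correction for salt. It can fail when that value comes from a short killing assay in low-salt buffer. A salt-sensitive peptide may need tens of times more to inhibit growth in medium. A tolerant relative may need no increase, because fewer cells and longer exposure offset its smaller penalty.

Question 2. Does that problem arise here?

It does not. Each IC90 was measured in the medium, at the density and over the duration she will use. Any difference in salt tolerance is already included in her numbers, so she has nothing to convert.

Question 3. What should she do?

She should proceed as proposed, with 1.5 to 3 μM of the tryptophan-rich peptide and 6 to 12 μM of the other. Her existing curves can guide adjustments for biomass. As usual, she should confirm substantial but reduced growth and mostly intact membranes before collecting her images.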